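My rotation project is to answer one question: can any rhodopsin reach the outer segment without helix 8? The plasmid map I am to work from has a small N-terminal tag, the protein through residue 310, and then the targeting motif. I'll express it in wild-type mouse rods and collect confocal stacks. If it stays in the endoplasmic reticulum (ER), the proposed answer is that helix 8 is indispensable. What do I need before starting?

Counting along the map, I see that the cut takes lysine 311, right beside the last membrane span. Tailless rhodopsin in wild-type mouse rods needs that lysine as well as the motif. This plasmid will give retention, and I would be blaming an entire helix when restoring one residue gets roughly a third of the protein delivered.

So I need lysine plus motif, a short native stub with the lysine, and the bare truncation alongside the existing design. I'll measure each one's outer segment fraction against full-length, untargeted and ER-resident references.

I also need the key constructs and references in rhodopsin-knockout rods. There, lysine plus motif stays mostly in the cell body, so my answer has to specify the host.

Helix 8 still does something. Truncations that keep it leave the ER without the motif, so I won't equate partial delivery without it with having no role.

I'll clone the two lysine-containing versions first, and use lysine plus motif as the deciding construct for whether delivery in wild-type rods requires the whole helix.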